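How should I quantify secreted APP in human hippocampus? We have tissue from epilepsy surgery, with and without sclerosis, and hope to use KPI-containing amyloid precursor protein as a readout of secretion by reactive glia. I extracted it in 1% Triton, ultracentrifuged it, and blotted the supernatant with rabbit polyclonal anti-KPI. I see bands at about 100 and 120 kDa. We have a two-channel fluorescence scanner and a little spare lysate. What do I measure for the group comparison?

Most people would draw one rectangle over 100–130 kDa and call the total secreted APP. That can overcount twice. In cortex, anti-KPI can detect a band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. The upper band, meanwhile, can mix secreted and full-length APP, which differ by only about 5–10 kDa.

1. Consider your buffer. Triton keeps full-length APP in solution through ultracentrifugation. A detergent-free, high-speed supernatant should favour secreted forms, but check it with an antibody to APP's intracellular C-terminus.

2. Run pooled lysate on a 7.5% gel. Detect rabbit anti-KPI in one channel and mouse cleavage-specific anti-sAPPα in the other. If your anti-sAPPβ is also rabbit, give it parallel lanes. Should lysate run short, co-probe the study membranes.

3. Find the KPI band that overlaps the upper sAPPα band and note its ladder position. Lying near the lower sAPPα band means nothing, as that comes from APP695, which lacks KPI.

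4. Measure only this upper band, using a tight box of constant size. Place the bottom edge at the intensity minimum above the 100 kDa band, and sample background away from both. Verify the box against the overlap on every co-probed membrane.

5. Record the lower band separately as unidentified, since including it could hide or imitate a sclerosis effect. Decide before unblinding what to do with lanes where the bands merge.

6. Normalise to loading and report "APP-KPI immunoreactivity". Unless you exclude full-length APP, assess secreted forms from the upper sAPPα and sAPPβ bands. Any claimed rise in secretion must appear with a cleavage-specific antibody.

The extra band is known from one antiserum and a few frontal cortex extracts, so your hippocampal bands need their own assignment. Also, although brain APP-KPI is mainly glial, a blot cannot tell you which cells made it.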